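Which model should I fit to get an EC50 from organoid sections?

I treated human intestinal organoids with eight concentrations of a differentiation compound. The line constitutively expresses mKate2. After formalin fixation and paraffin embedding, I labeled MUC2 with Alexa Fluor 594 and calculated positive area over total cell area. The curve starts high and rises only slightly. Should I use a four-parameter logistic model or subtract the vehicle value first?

Either fit could give you an EC50 for a mixture of mucin and reporter. Paraffin processing does not reliably extinguish mKate2, and Texas Red optics detect it together with your secondary. Pixels already above threshold cannot add area when they gain MUC2, which could explain both the high baseline and the shallow rise. Subtracting vehicle fails because that overlap can change with dose.

Mount dewaxed, rehydrated sections in DAPI alone, alongside reporter-free parental organoids given the same doses and processing. Hold exposure and display constant. Extra cytoplasmic red in your line points to mKate2. Do run this test, as the evidence so far is qualitative and concerns mouse airways.

If it is positive, label new sections for MUC2 with Alexa Fluor 647 and illuminate near 640 nm. Check specificity in parental organoids, and pick a cutoff at which DAPI-only reporter organoids score almost nothing in that channel. Fit the four-parameter logistic model to these new fractions against log concentration, checking that your doses cover both plateaus.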